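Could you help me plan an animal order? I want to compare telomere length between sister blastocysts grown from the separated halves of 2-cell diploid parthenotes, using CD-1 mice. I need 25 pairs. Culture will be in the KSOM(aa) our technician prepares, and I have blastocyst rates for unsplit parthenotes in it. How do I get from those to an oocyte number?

Most people would scale up from the unsplit rate, but it cannot vouch for separated blastomeres. In B6C3F1 mice, split parthenotes form blastocysts erratically in home-made KSOM(aa) that suits both intact parthenotes and split fertilized embryos. The cause is unknown, and CD-1 needs its own check.

Start with a commercial single-step human IVF medium. Allocate pairs from one activation to it or to yours, with sisters in the same medium and intact controls alongside. Keep yours only if it matches on split parthenotes. Order from your measured yield of two-blastocyst pairs, allowing for handling losses.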